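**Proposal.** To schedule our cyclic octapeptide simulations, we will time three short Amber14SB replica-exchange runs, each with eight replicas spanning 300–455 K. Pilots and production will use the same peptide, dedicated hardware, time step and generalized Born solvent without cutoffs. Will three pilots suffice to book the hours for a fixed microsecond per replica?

**Review.** Agreement among runs of a single protocol always makes me ask whether they could all be stuck in the same state. With this ring they could. Neighbouring ψ angles may need to turn in concert, and 455 K does not guarantee that they will. If you were judging a structure or a solvent model, I would want a hotter ladder, another sampler and different torsion parameters, with protocols pooled for prediction.

To bias an estimate, though, a trap must affect the quantity being measured. Yours is computing time for a fixed number of steps. Without cutoffs, the program evaluates the same atom pairs whatever the fold, so a trapped ring costs essentially the same as a freely interconverting one. Three pilots are enough. Exclude start-up time, scale to a microsecond, and book the hours with your usual margin.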